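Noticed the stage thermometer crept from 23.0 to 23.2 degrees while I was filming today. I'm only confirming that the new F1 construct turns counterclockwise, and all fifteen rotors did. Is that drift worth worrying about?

No. A drift of 0.2 degrees might change the speed by a percent or two, but it won't reverse the motor, and fifteen out of fifteen is convincing. As long as you know whether your optics and camera mirror the image, and which side you're viewing from, you can note the temperature and call the direction confirmed.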